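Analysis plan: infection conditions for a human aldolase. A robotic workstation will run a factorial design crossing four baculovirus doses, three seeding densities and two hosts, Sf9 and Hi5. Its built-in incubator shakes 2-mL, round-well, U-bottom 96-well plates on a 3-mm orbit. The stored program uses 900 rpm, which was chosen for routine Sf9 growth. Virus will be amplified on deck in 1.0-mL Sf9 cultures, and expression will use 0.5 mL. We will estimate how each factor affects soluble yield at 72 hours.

Before collecting data, we will reprogram every stage, including amplification, to 1,200 rpm. Slower shaking can let Hi5 and swollen, infected Sf9 sink even when healthy Sf9 stay suspended, so settling could masquerade as a host or dose effect. Because this setting rests on one laboratory's experience, we will verify it with both kinds of larger cell at our working volumes. We will inspect for sediment immediately after stopping and count the upper liquid before and after resuspension. Runs with sediment or a higher second count will be corrected and repeated before modeling.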